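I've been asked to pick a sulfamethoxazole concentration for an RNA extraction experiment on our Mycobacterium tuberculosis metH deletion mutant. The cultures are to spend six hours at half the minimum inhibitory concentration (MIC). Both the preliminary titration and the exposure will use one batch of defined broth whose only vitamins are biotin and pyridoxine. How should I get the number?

The deletion makes me pause, because vitamin B12 makes such mutants far more sensitive to this drug. If I were predicting activity in macrophages, I'd need MICs without B12, with it, and with it plus methionine, alongside an intact strain.

But these cells will meet the drug in the same B12-free broth I titrate in, so that broth gives the relevant MIC. I'll set up twofold dilutions with 10,000 cells per well, include drug-free controls, and read with MTT after seven days at 37°C. Then I'll halve the lowest inhibitory concentration and use that.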